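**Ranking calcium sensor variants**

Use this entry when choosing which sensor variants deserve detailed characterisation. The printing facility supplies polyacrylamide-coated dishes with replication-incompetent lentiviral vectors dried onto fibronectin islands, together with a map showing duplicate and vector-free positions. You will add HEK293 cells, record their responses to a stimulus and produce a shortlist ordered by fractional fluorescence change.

1. Keep dishes on ice and seed on printing day, because freezing reduces transduction.
2. **Do not rinse the print.** Gently add cells in complete medium at about 40% confluence. Undisturbed vector largely stays put, whereas washing can mix variants between islands, blending their responses and distorting the ranking.
3. Allow 30 motionless minutes at room temperature for attachment.
4. **Keep the same medium** and transfer smoothly to 37 °C and 5% CO₂. Washing now may relocate cells carrying vector, and the gel already confines growth.
5. Record after two to three days, before cells form easily detached mounds.
6. Measure contamination as the fluorescent fraction of cells on vector-free islands. If it is high, examine pipetting and overgrowth first. Support for omitting rinses is qualitative and comes from one laboratory, so settle doubts with rinsed and unrinsed dishes printed together.
7. Down-weight pixels whose time course disagrees with their island's, since occasional cells relocate. Average each island, calculate (peak − baseline)/baseline, and check that duplicates agree before ranking.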